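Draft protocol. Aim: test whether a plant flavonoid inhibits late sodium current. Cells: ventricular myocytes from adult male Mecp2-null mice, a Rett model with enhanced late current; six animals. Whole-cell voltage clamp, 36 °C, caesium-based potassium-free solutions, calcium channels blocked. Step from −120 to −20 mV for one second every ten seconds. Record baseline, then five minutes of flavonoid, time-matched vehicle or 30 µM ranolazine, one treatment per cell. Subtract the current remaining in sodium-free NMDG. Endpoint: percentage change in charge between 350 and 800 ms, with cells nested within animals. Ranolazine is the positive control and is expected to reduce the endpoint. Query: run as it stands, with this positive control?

The first thing I'd ask is whether ranolazine could fail in this particular model. Its block depends on the local anaesthetic site in the sodium channel pore, and deleting Mecp2 changes gene regulation without mutating that site. A different mix of channel isoforms might shift potency, but ranolazine inhibits several of them, and 30 µM is above the usual half-blocking concentration for cardiac late current. I see no good reason to expect resistance.

Next comes use dependence. Holding at −120 mV and pulsing every ten seconds allows considerable recovery from block, which could weaken the effect. However, your window opens 350 ms into the depolarization, giving the drug time to bind, so I would still expect a clear partial reduction. Its potassium channel effects should hardly matter in caesium solutions.

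Then there is the subtraction. Removing sodium also removes background sodium conductance and alters sodium-calcium exchange, so the difference current may include something besides late channel openings. An insensitive component would dilute the percentage inhibition, but the enhanced late current works in your favour, and blocking calcium entry limits the calcium transients that drive exchange current. That seems unlikely to hide the control response.

Rundown at 36 °C could mimic inhibition, but the time-matched vehicle measures it, and one treatment per cell excludes carryover. Nesting handles the shared origin of the cells, and six animals is reasonable for a substantial effect measured against each cell's own baseline.

I'm fairly confident ranolazine will reduce your endpoint relative to vehicle. Run the protocol as it stands, with this positive control.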